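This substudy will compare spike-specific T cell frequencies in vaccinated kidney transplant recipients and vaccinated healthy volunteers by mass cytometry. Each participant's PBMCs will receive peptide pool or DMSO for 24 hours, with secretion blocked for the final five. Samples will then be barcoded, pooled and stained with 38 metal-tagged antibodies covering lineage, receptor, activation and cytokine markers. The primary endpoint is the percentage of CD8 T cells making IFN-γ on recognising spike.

Before defining CD4 and CD8 populations, we will restrict live singlets to CD3+ events and discard γδ cells (TCRγδ+) and MAIT cells (Vα7.2+CD161-high). The endpoint will be the IFN-γ+ percentage of remaining CD8 cells, minus its identically gated DMSO value.

Whatever the detector, day-long culture lets IFN-γ from specific cells recruit MAIT, γδ and NK cells, which may dominate the positive events. DMSO wells lack that trigger, and recruited cells gain CD69, so neither offers a correction. Eight-hour cultures from several participants will provide a cross-check.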